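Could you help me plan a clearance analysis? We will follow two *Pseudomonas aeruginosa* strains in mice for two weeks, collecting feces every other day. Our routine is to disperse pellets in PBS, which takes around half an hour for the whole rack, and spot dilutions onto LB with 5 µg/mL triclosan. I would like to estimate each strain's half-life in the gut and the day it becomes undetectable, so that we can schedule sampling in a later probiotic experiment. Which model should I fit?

The natural first move is to regress log CFU/g on time, but your plating could distort both answers. After that long in PBS, viable *P. aeruginosa* may fail to grow on LB-triclosan. Strains suffer unequally, and recovery appears to change with plating density. That could bend the curves and produce empty plates while mice are still colonized.

1. Keep the PBS and switch to Vogel–Bonner minimal agar without triclosan. Using LB broth throughout is the alternative, though it needs validating for feces.
2. Since the evidence is limited, check both strains. Give three independent cultures your real handling, and confirm that selective counts roughly equal plain LB counts. Check that uninoculated feces give no background growth.
3. Plate several dilutions, confirm tenfold steps, and calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × grams).
4. Fit log₁₀ CFU/g against days, allowing for repeated sampling of each mouse and treating empty plates as below the detection limit. If the decline is linear, half-life is 0.301 divided by the slope's magnitude. Read off where the line crosses your detection limit.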